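Yeast can lose about nine tenths of Pex7, a reusable carrier that brings proteins into peroxisomes, and still import them normally. With so much to spare, a transport mutant can look healthy under the microscope. Lower the carrier to a level that still serves wild type, and the mutant fails. Any surplus can cover for faulty machinery in this way.

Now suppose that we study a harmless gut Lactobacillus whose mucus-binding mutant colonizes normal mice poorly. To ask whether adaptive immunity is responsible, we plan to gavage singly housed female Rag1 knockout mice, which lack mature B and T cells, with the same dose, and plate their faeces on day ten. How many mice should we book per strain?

Before you calculate power, notice that we have made the task easier while supplying just as much input. Wherever input exceeds need, an inefficient system can reach the same endpoint as an efficient one. Our surplus would be bacteria, and the endpoint a fully occupied niche. More mice might merely give a precise zero, which we would misread as evidence for immune evasion.

Such masking occurs with Borrelia in immunodeficient mice, probably because burdens plateau. For our organism it is a suspicion, so book a dose pilot first. Give both strains to the knockouts at the usual dose and at least one tenfold lower. Look for a dose where the parent establishes reliably and the mutant trails. Then book about ten fresh animals per group, including a complemented strain, and adjust that number to the pilot's scatter.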